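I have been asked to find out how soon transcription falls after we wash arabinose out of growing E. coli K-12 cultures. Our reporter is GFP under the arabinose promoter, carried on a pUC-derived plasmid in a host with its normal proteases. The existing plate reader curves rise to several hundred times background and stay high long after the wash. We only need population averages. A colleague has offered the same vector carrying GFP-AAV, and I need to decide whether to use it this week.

Stable GFP lingers after transcription stops, so a degradation tag makes sense. Is there any reason to distrust AAV here?

It causes trouble when a choice that worked on a plasmid is carried over to one chromosomal copy. The protein supply shrinks, and degradation can remove the entire signal. In that case I would begin with ASV, particularly with mNeonGreen, which responds unusually strongly to tags.

But our construct is on a pUC backbone, so each cell has many copies, and the protein is GFP. Those are the conditions from which the familiar half-lives largely come. Losing something like half the brightness would still leave plenty, and the host has the ClpXP that AAV needs. I will use the offered plasmid.

Tag performance varies between labs, so I will include the routine decay check, arresting translation and finding when the tagged-to-untagged ratio halves after correction for background and optical density. Then I will run the washout as planned, with our old reporter and nonfluorescent cells on the same plate.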